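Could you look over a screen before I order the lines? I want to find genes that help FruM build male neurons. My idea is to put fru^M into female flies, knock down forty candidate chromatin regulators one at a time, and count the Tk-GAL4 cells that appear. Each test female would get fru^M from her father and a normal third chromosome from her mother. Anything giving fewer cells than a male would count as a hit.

Change the background first, or even an inert knockdown could score as a hit. Females that are fru^M/+ already fall short of the male number. They reach it when the other chromosome carries the fru^4-40 deficiency, although they still have just one FruM-producing copy. Why the partner allele matters is unknown.

1. Arrange for the mothers to supply fru^4-40. Choose second-chromosome RNAi insertions where possible, since those on the third may need recombining.
2. Pilot a control hairpin in fru^M/fru^4-40 females, with fru^M/+ females scored separately. Include females without fru^M and +/+, +/fru^4-40 and fru^M/fru^4-40 males. Your screening females should match the males at roughly five or six cells per hemibrain.
3. Leave fru^FLP out of the scheme. It is hypomorphic and cannot stand in for either the deficiency or a normal allele. Otd-nls:FLPo is a safer recombinase.
4. Call hits against control-hairpin females with the identical fru pair.
5. Recheck each hit for faint somata, FruM staining and projections, because a knockdown might merely dim your reporter.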